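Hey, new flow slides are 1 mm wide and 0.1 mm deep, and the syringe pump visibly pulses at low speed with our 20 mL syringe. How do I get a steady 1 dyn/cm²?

Swap to a 1 mL syringe, ideally gastight glass, and run at about 10 µL/min. With a 20 mL barrel, the plunger moves so slowly that motor steps and sticking show up as pulses. The smaller one moves roughly 17 times faster.

That rate comes from Q = τwh²/(6µ), assuming a viscosity of 1 mPa·s for buffer at room temperature. At 37°C, use about 14 µL/min for buffer or 13 for medium.

1. Enter the new syringe's inner diameter in the pump. One fill lasts 70 to 100 minutes.
2. Use short, stiff tubing and prime with prewarmed, degassed liquid, since bubbles disturb the shear.
3. Submerge the outlet in the waste reservoir, because falling drops cause pulses too.
4. Let the flow settle for a few minutes, then film beads or cells to check that they move evenly. Weighing the output confirms the rate, with 10 µL/min giving about 100 mg in ten minutes.

If fast pulses remain, use a 250 or 500 µL syringe, or add an upright T branch holding 0.1 to 0.2 mL of air upstream as a damper, accepting slower starts and stops. A slow, regular surge points to the lead screw, which may need cleaning and lubricating. For runs lasting many hours, a pressure controller or gravity feed from a wide reservoir works better.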